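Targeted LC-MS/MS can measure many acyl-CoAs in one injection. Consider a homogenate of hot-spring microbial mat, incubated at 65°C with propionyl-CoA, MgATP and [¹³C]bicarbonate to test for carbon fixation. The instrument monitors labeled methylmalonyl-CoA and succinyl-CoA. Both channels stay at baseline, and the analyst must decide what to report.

The target list needs free [¹³C]methylmalonate. In a hot homogenate, methylmalonyl-CoA may hydrolyze almost as soon as it forms, without being metabolized further, and thioester transitions cannot detect the resulting acid. Reanalyze timed samples for that acid, using standards to separate it from its isomer succinate and to correct for natural isotopes. Label that accumulates only with ATP and propionyl-CoA demonstrates carboxylation qualitatively. Because stability varies among extracts, trust the empty channels only if authentic methylmalonyl-CoA survives incubation in the same homogenate.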